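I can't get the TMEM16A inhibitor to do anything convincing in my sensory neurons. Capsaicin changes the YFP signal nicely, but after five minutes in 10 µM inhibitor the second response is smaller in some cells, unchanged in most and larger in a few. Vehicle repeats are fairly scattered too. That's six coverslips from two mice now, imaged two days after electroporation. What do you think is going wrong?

My best bet is that much of your capsaicin signal is acidification. TRPV1 activation lowers intracellular pH, which quenches YFP whether or not TMEM16A opens. Variable TRPV1 desensitization then adds scatter, as your vehicle repeats suggest. There may also be little channel to block, since only some capsaicin-sensitive neurons express much TMEM16A.

Check pH first by giving the same capsaicin pulse to untransfected sister cultures loaded with BCECF. If your YFP is halide-sensitive, also compare responses with and without about 50 mM NaI replacing NaCl. Opening anion channels should speed quenching in iodide, after subtracting basal leak. Similar responses in both point to pH, while any iodide-dependent component gives you a better readout.

Next, drop the paired design. Give each coverslip one pulse, say 300 nM for 30 seconds, after inhibitor or matched DMSO. Compare initial quench rates, interleaving treatments across at least three or four mice and treating the mouse as the replicate.

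If an iodide-dependent response survives, try fresh Ani9 at 1 to 10 µM, ideally verified on TMEM16A-expressing HEK cells. T16Ainh-A01 can block weakly, and several of these inhibitors disturb calcium signaling.

Should imaging remain ambiguous, record calcium-activated chloride currents in whole-cell mode with about 1 µM free pipette calcium, which bypasses both TRPV1 and YFP.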